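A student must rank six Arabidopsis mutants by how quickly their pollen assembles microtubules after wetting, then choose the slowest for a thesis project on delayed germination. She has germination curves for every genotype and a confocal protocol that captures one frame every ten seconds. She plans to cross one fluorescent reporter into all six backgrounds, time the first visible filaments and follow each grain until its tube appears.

Start by making LAT52::mCherry-MBD, the N-terminally tagged MAP4 microtubule-binding domain.

**1. Why does the ranking depend on this choice?**
MBD labels grains and tubes. Tagged tubulins remain mostly diffuse in grains, even with native promoters in their own mutants, so normal assembly could look absent. EB1 fusions also fail.

**2. Which line should she cross?**
She needs a moderately bright homozygote with filaments at both stages and normal germination, growth and fertility.

**3. What should she verify before ranking?**
Findings vary across laboratories, so she should compare both stages with immunostained wild-type pollen and reject excessive bundling.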